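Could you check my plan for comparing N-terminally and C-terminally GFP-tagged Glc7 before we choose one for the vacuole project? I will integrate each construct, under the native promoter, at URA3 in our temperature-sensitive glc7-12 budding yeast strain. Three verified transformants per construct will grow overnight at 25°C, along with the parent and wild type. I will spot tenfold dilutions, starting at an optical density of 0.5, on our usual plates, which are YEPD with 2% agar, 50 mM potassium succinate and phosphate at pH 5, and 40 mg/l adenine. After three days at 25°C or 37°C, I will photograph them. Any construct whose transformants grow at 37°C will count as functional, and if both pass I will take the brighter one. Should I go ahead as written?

The test depends on glc7-12 failing at 37°C on these particular plates, so I am looking for ways a useless construct could pass.

Could heavy spots mimic growth? Assuming two residual divisions, arrested cells would increase 2 × 2 = 4-fold, enough for a haze in the densest spot. Even several more divisions would not make proper colonies, so the dilution series handles that. Three transformants also make a stray revertant unlikely to mislead, and the native promoter limits concern about overexpression.

Could the medium itself rescue the parent? Glc7 contributes to cell wall integrity and ion balance, and some temperature-sensitive defects are relieved by osmotic support, typically 1 M sorbitol. Assuming three particles per buffer salt, I get 50 × 3 = 150 milliosmolar, or 2 × 150 = 300 if each salt is 50 mM. That is below the usual support, but close enough that I cannot exclude partial rescue. The added potassium and pH 5 could also affect the phenotype independently. Suppression is only a risk, but these being your usual plates does not show that this allele stays restrictive on them.

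Your parent control would reveal it, yet your pass rule ignores that control. If the parent grew, both constructs would count as functional, and brightness alone could select a defective fusion.

I would therefore go ahead with two changes. First, spot the same dilutions on ordinary unbuffered YEPD at both temperatures, which could save a repeat. Second, pass a construct only if its transformants grow nearly like wild type at 37°C on a plate where the parent clearly fails, with all strains growing at 25°C. If both rescue equally, take the consistently brighter one.

I am fairly confident that the parent will fail on plain YEPD, but unsure that it will on your buffered plates.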